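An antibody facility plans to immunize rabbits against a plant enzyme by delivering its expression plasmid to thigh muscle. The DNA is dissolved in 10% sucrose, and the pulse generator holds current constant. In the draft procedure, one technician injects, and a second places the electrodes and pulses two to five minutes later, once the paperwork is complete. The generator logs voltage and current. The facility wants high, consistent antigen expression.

**Does equal current give every rabbit an equal field?** No. With fixed electrode geometry, the field follows V = I/G, where G is conductance at the moment of the pulse. Sucrose lowers G only briefly. In mice, muscle regains about two fifths of the lost conductance in a minute and all of it within five. The draft therefore risks weak, uneven fields and reduced expression.

**How should the technicians reorganize the work?** They should measure baseline conductance, ready the electrodes and arm the generator with roughly twice the baseline voltage available. One then injects, and the other pulses straight away with the electrodes centered in the bolus. Paperwork comes last and includes the actual delay.

**How can they tell whether this works in rabbits?** Recovery depends on perfusion, volume and geometry, so mouse timings are only a guide. They should pulse separate muscles immediately, after one minute and after five, measuring expression and G_pulse = I/V. The ratio G_baseline/G_pulse approximates the field gain. If handling forces a delay, they should fix its length and choose the current from the conductance at that time.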